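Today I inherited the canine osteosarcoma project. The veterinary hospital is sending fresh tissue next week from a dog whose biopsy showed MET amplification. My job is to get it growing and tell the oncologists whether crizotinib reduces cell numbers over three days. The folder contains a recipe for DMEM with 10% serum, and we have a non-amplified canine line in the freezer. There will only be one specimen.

What will activate MET once these cells leave the dog? Stroma may have been providing HGF, and extra receptor copies don't guarantee independence from it. Serum may supply too little, and adding EGF and insulin may not help. I could end up comparing two idle cultures and reporting that the drug failed.

So I'll put most of the digest straight into 250 ng/mL HGF and leave a small flask without. Waiting for a stall might let non-amplified cells take over. I'll compare early-passage copy number with the tumor by qPCR, bank vials, and only then lower the dose.

Both lines will get vehicle or 500 nM crizotinib, each with and without HGF. I need starting counts to calculate doublings, log2(final/starting). Each drug arm gets judged against its own medium's control, and a static control cannot establish resistance.

I'm borrowing from sparse mouse evidence, with mixed findings elsewhere. My paired flasks will test whether it applies, and I'll check that our HGF raises phospho-MET in dog cells and crizotinib lowers it.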